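A marker that is exclusive under one condition may label additional cells under another. The antibody CC1 identifies oligodendrocytes, which insulate nerve fibres, in healthy spinal cord. Limited observations indicate that after injury it also labels nearby neurons, for unknown reasons, so neuronal properties can be assigned to oligodendrocytes.

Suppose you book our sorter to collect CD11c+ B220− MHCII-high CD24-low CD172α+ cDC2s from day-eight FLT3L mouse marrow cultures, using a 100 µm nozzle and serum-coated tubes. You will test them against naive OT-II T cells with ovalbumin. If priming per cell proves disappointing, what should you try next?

Before changing sorter settings, ask whether the gate is exclusive in this material. Like injured cord, a differentiating culture contains other cells bearing the chosen label, and their performance enters your average. Here, about half can be CD115+ CX3CR1+ precursors, which take up antigen readily but prime poorly, making good cDC2s look feeble. A lineage marker should help with CC1, but Zbtb46 won't help you, because these precursors express it too.

Bring your next sample cold, additionally stained for CD115, CX3CR1 and CD83, with fluorescence-minus-one controls. Beforehand, pulse it with 100 µg/mL ovalbumin for 30 minutes and wash. We will collect CD115− CX3CR1− cDC2s, divided by CD83 into mature and immature cells, plus double positives for comparison. Titrate each against 25,000 OT-II cells for three to five days.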